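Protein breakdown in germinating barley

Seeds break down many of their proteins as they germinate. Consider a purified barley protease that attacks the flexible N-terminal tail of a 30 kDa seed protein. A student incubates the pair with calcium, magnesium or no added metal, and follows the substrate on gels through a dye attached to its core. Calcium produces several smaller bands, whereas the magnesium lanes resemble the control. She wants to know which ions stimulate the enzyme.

Magnesium cannot yet be called inactive, because cofactors can change how deeply a protease cuts. Substrate that loses only a short peptide keeps its core dye and may merge with the uncut band. The calcium lanes show only that deeper cuts are detectable.

The student should move the dye to the extreme N-terminus, remove unattached dye and repeat the time course on Tris-Tricine gels, keeping the front and scanning whole lanes before staining. Any peptide that builds up beyond the metal-free and enzyme-free controls, while full-length fluorescence falls, indicates stimulation.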